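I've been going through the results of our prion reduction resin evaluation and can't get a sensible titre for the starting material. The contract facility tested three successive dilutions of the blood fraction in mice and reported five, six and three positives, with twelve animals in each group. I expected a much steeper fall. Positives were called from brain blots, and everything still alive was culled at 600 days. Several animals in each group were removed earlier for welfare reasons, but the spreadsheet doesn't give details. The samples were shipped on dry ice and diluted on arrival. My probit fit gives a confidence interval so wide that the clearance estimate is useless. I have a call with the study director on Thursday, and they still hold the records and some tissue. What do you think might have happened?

My best bet is a low titre sample near its detection limit, with early losses distorting the denominators. With twelve mice per group, five, six and three are statistically indistinguishable. That is unsurprising for twofold steps, but suspicious for tenfold ones.

On Thursday, I'd work through these:

1. Ask for each animal's dose, removal date, reason and blot result. Early deaths counted as negatives flatten the curve, especially if the strongest inoculum caused more losses. Reanalyse with a consistent cutoff, showing results with and without exclusions.
2. Get the dilution worksheets and thawing and mixing records. Aggregated infectivity dilutes unevenly, and errors happen. Similar incubation times across groups would fit this, although they also converge at limiting dose.
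3. Have the original blots reread blind. Incomplete digestion can give false positives at every dilution, so look for the proper band shift and clean negative controls.
4. Request blinded RT-QuIC or immunohistochemistry on retained brain and spleen, including welfare culls, since blots can miss subclinical infection.
5. If this was vCJD or BSE blood given intravenously, ask whether welfare culls had limb or tail weakness. Infected mice may have abnormal PrP only in the spinal cord, or none detectable. Request brain histology and immunohistochemistry on any retained cord, including survivors and controls. Count specific deposits as positive, and analyse with and without suspected cases (unexplained signs or lesions alone).

Ask for the animal records beforehand, and have them hold all tissue. Refit with a single-hit Poisson model, which avoids estimating a slope, and check its fit. If it still fits badly, report clearance as a range under stated assumptions, and repeat the titration from a retained aliquot only if that range can't support your decision.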